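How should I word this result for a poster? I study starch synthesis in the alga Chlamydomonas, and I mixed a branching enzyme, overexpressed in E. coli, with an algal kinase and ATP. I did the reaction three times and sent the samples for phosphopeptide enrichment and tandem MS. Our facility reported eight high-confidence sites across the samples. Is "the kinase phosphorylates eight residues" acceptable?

All three of your samples contained kinase, and your substrate came from E. coli. Such protein can show phosphosites by itself, possibly accounting for half your hits, however confident the identifications. For now, write "eight sites were detected".

Send the facility at least three reactions of that same batch with only ATP added, alongside fresh kinase replicates, for identical digestion, enrichment and MS. You need several because stray sites surface in some runs and vanish in others. Claim just those whose peak areas reliably exceed the controls. Some groups find little background, so see what yours shows.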